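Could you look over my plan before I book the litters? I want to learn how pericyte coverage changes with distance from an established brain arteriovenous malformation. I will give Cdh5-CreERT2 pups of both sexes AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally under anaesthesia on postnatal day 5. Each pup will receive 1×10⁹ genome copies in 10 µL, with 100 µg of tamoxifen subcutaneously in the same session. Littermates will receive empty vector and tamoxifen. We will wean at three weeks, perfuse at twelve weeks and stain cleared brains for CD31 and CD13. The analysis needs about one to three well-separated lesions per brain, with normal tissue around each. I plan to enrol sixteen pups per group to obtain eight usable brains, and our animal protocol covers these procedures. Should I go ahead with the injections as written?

Suppose we reach twelve weeks with eight brains, each carrying a couple of tidy lesions. That could mean the dose was right, or that the heavily affected pups died and left us the mildest cases. Enrolling sixteen allows for losses, but it corrects neither that selection nor a dose that crowds every brain with lesions.

Is the dose low enough? It sounds small, but if just one genome copy in a million established an active endothelial cell, we would have 10⁹ ÷ 10⁶ = 1,000 potential founders. That efficiency is only illustrative, but it shows how little the titre tells us. At day 5 the brain endothelium is still proliferating, so we risk many merging lesions, with haemorrhage or death well before perfusion. Even the apparently normal tissue could contain small mutant foci that flatten a real pericyte gradient.

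Could we get too few instead? Cre needs double-stranded vector, but tamoxifen persists for days in pups, so same-session dosing should provide overlap. PHP.V1 targeting depends on a permissive LY6A background, which we would have if the line is on C57BL/6. Tamoxifen and capsid effects are covered by the littermates, and the Cre switch should largely confine expression to endothelium, though not exclusively in the brain.

What remains unresolved is lesion burden and survival with our own vector lot, and no analysis can rescue those afterwards.

So we should not inject the full cohort yet. We should first run a small pilot at the planned dose and at tenfold and hundredfold dilutions, with about four Cre-positive pups each, spread across litters. We would follow them to twelve weeks under humane endpoints, counting lesions in every brain, including early losses, and then book litters at the dose giving one to three separate lesions with good survival. I expect that to be below the planned dose, although I am only moderately confident of the direction and much surer that the pilot is worth the delay.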